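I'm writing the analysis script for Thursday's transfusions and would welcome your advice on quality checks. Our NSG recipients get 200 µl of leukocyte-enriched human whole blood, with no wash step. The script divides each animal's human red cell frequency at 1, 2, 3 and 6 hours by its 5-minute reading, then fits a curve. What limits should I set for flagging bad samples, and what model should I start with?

Capping values at 100% and fitting a decay is the usual starting point, but here it would discard real biology. Your denominator is measured while many human cells are temporarily out of circulation. Their apparent return tends to push readings past 100% during the first 2–4 hours, with no visible dip beforehand.

Remove any ceiling, plot the points, and allow a rise followed by a fall. Too little is known to set a maximum. To detect bad samples, co-inject fluorescent mouse red cells. If those hold steady while human cells increase, keep the reading.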